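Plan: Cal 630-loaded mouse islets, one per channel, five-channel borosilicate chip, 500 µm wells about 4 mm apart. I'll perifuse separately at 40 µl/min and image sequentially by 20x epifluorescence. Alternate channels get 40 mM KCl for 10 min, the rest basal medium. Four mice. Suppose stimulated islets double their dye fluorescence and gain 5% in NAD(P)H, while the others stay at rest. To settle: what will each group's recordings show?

The main thing I considered is whether light from a stimulated islet could travel through the glass and appear in a resting neighbour's recording. Glass can guide and scatter light, but a 20x objective illuminates and views a field only about a millimetre across, and your wells are 4 mm apart. While you image one islet, its neighbour is barely excited, and little of whatever it emits can reach the collected image. To fake even a 1% rise, a doubling neighbour would have to supply about 1% of the recorded baseline, which is implausible after both losses.

I also wondered whether the large dye response could leak into the small NAD(P)H signal. Cal 630 emits in the red, whereas NAD(P)H is collected in the blue under ultraviolet excitation, so ordinary filters separate them well. A modest NAD(P)H rise also makes physiological sense, because calcium entry stimulates mitochondrial dehydrogenases.

The recordings should therefore reflect each islet's own behaviour. Once KCl reaches the wells, stimulated islets will show a prompt rise to about twice their baseline Cal 630 fluorescence, possibly easing to a plateau and then recovering on washout, together with an NAD(P)H increase of about 5%. The separately perifused basal islets will stay flat in both channels, apart from noise and slight bleaching or drift, with no response timed to their neighbours' stimulation. You can run the layout as planned.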